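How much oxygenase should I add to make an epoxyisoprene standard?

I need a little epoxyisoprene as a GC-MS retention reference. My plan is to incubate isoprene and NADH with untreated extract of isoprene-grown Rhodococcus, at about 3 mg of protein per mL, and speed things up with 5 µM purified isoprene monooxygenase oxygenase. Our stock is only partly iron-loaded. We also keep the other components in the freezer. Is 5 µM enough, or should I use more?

Add ferredoxin and coupling protein with it. At your extract concentration, 5 µM oxygenase on its own cuts the rate to about half, conceivably because the surplus holds scarce partners in unproductive complexes. You would spend purified protein to get a slower reaction. Adding oxygenase, ferredoxin and coupling protein at 5 µM each gives about twice the rate of plain extract.

Before making the standard, do a small pilot:

1. Prepare sealed vials with extract at 3 mg of protein per mL, keeping NADH, isoprene, liquid volume and headspace the same throughout.
2. Set up three conditions in duplicate: buffer only, ferredoxin plus coupling protein at 5 µM each, and all three components at 5 µM each. Balance the storage buffers across the vials.
3. Follow initial isoprene consumption. The two partners could stimulate the oxygenase already in the extract, so compare the complete mixture with the partners-only vials to see what your purified oxygenase contributes.
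4. Follow the epoxide peak at several times as well. These cells have a glutathione transferase that consumes epoxyisoprene, so faster isoprene loss does not guarantee more recovered product. Desalting the extract to remove glutathione helps limit that loss.
5. Choose the harvest time from the epoxide peak, and check its identity from the mass spectrum.

You may see about 0.1 mg of oxygenase per mg of lysate protein recommended. That dose restores extract whose own oxygenase has been knocked out with propyne, where 0.25 mg per mg works less well. Your extract still has its active enzyme, so don't borrow that figure as a recipe for adding oxygenase alone.

If the partners alone yield as much epoxide as the complete mixture, use them and save your oxygenase. Otherwise, make the standard with all three at 5 µM.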